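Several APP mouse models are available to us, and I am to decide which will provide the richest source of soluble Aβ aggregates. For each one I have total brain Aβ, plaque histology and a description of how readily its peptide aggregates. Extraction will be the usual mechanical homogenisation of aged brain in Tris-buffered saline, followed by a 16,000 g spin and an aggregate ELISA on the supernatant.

I need to consider plaque compactness together with spin force. Dense cores mostly pellet, but diffuse deposits probably disperse into fragments that survive 16,000 g. A rapidly aggregating model with loose plaques may therefore read highest despite having less total Aβ and fewer small oligomers. I will shortlist that model for this spin, and dense-plaque models if we move to 100,000 g, where the ranking can flip. Because the evidence is narrow, I will assay each candidate's supernatant before and after ultracentrifugation and choose using the fraction we actually need.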